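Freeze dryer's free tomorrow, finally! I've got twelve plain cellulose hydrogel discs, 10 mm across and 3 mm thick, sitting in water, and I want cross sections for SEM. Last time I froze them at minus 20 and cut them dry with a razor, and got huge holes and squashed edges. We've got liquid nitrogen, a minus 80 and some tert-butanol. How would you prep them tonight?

I'd exchange into tert-butanol and fracture them frozen. Your holes probably came from slowly grown ice crystals, and the squashing from the razor.

Give the discs 30 to 45 minutes each in 25, 50 and 75% tert-butanol, then three changes of neat, leaving the last overnight. Keep them capped at about 30 °C, since it freezes near 25 °C.

Tomorrow, blot, plunge into liquid nitrogen and snap with precooled forceps. A small edge nick beforehand guides the break. Load them still frozen and dry for 24 hours, then mount fracture face up and sputter coat.

Check tonight that the dryer can take tert-butanol. If not, plunge and snap straight from water and store at minus 80, accepting some ice artefacts. Two discs done that way make a useful comparison anyway.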